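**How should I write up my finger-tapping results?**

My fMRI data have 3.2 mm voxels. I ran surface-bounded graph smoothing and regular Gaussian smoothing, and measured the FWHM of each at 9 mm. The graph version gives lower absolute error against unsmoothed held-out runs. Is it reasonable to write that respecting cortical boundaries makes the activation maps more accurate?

**Best answer:** Results like yours can arise because cutting connections leaves fewer voxels in each average, even at identical measured FWHM. With voxels near cortical thickness, that alone could lower your error.

Filter many unit-variance white noise volumes using each subject's geometry, and take the median of 1/output variance across gray matter. Reduce the Gaussian's width until this value matches the graph's, then rescore, including no smoothing. Credit the boundaries if the advantage survives, and claim improved maps only if they also beat unsmoothed ones. Meanwhile, write "better agreement at equal FWHM, possibly from lighter smoothing."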